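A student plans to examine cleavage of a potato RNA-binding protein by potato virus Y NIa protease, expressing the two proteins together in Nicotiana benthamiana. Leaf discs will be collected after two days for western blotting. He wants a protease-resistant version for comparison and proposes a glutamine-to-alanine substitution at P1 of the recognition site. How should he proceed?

1. How do the bands on such a blot arise?

Cleavage splits the substrate, and an antibody detects whichever piece carries its tag, along with any uncut protein. One piece may barely build up, so he should tag both termini. Fragments are the evidence to use, because uncut protein can remain abundant during cleavage.

2. Why is making the substitution not enough, and what else is needed?

Arabidopsis EML2 remains cleavable by NIa in leaves despite this change, and the potato protein could too. He should express wild type and mutant side by side, each with working and with inactive protease, and sample at his intended two days.

3. How does the outcome determine his construct?

Efficient cutting of wild type with no mutant fragments means he keeps the single substitution. Mutant fragments close to wild-type size, seen only with working protease, mean it has failed. He should then try alanines at P2 and P1 together, and repeat the test before describing the protein as resistant.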